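In the ecotropic (rodent-targeting) Q γ-retroviral vector made in 293T cells, adding Nodamura virus B2 plasmid lowers titer when the inverted EF-1α expression cassette carries a termination insert. B2 and the insert each help inverted cassettes separately, so the usual instinct to combine remedies costs yield here.

Inverted cassettes in these replication-defective vectors lose titer, probably because opposing transcripts form double-stranded RNA. B2 suppresses RNA interference, while the insert is designed to cut the opposing transcript short. Why the combination hurts is unknown. B2 protein may hinder genome packaging, or its plasmid may simply burden transfection or compete with the CMV promoter driving the vector genome.

The insert is a genome-sense intron containing a shortened antisense SV40 polyadenylation signal, designed to splice out before packaging. Place it 10–30 nucleotides after the inverted promoter's transcription start, and omit B2. In Q and another ecotropic γ-retroviral vector, RMS, the insert alone outperforms B2 alone. With EF-1α, it gives roughly a million transducing units per mL. A workable calcium phosphate transfection uses 2 μg transfer plasmid and 2 μg pCL-Eco packaging plasmid per 9.5 cm² well. The insert silences the cassette's reporter in producer cells, so dark producers do not imply failed transfection.

The B2 penalty isn't established for other backbones, promoters, cargo or B2 doses. Start without B2 for other ecotropic γ-retroviral vectors carrying the insert. Test both ways if you use the VSV-G envelope or have a second, unblocked inverted promoter that is active in producer cells.

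Adding B2 remains useful for inverted cassettes without the insert. It raises RMS titer across several promoters, but helps Q only modestly. In a VSV-G lentiviral vector stripped of its major splice sites and Rev response element, B2 helps about as much as the insert alone. Neither restores that vector's titer fully, and the insert isn't established in standard lentiviral backbones.

To check your system, make the insert-bearing vector three ways: alone, with B2 plasmid at half the transfer plasmid's mass, and with that same mass of empty CMV plasmid. Run three matched preparations and titer at under 25% reporter-positive cells, using mouse cells for ecotropic vectors. Transducing units per mL equal positive fraction × cells seeded ÷ supernatant volume in mL.

If B2 lowers titer more than empty plasmid does, omit B2. If both lower it equally, omit B2 and limit extra DNA, including other CMV plasmids. If nothing changes, B2 is unnecessary. Keep B2 alongside the insert only if it raises titer above that of the vector alone.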